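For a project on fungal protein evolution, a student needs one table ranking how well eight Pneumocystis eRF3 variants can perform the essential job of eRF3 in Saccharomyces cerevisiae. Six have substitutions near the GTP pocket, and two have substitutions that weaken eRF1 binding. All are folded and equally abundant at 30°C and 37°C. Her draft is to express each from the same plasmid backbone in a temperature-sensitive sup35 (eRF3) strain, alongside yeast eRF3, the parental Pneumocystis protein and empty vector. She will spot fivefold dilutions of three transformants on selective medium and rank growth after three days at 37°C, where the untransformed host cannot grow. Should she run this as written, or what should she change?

A spot at 37°C tells us how well a cell grows with both the plasmid's protein and the host's heat-sensitive eRF3. To read that as the variant's own ability, we must assume that the host protein has dropped out entirely. The empty vector seems to establish this, but it shows only that the host protein cannot support growth alone. That protein may still be present and able to do part of its job.

Consider what the job involves. eRF3 binds eRF1 and uses GTP hydrolysis to help it release finished proteins at stop codons. A variant with a damaged GTP pocket might still bind and stabilise eRF1, helping residual host activity to cross the threshold for growth. It could also trap eRF1 in unproductive complexes and obstruct that residual activity. A variant that binds eRF1 weakly would compete much less. The two classes could therefore be helped or hindered differently, changing the very order she wants to report. We cannot know that this happens, and results on such interference differ between labs, but all her controls could behave perfectly if it did.

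Other worries are smaller. Folding and abundance are already matched at both temperatures, so instability should not explain the ranking. The shared backbone and three transformants cover most plasmid variation, and the parental protein reveals any general difficulty in working with yeast partners. Fivefold dilutions are adequate for a coarse ranking, provided similar spots count as ties.

The remaining ambiguity disappears if the host protein is absent. In a plasmid shuffle, a strain lacking chromosomal SUP35 survives on a URA3 plasmid carrying that gene. After adding the test plasmid, she uses 5-FOA to select cells that have lost the original.

She should switch to a plasmid shuffle in a sup35 deletion strain, using a non-URA3 test backbone and keeping her controls and three transformants. Score variants yielding no 5-FOA survivors as noncomplementing, then spot the survivors at 30°C and rank them against the parental protein. Distortion by the heat-sensitive protein is an unproven risk, but I am confident this gives a more trustworthy table.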